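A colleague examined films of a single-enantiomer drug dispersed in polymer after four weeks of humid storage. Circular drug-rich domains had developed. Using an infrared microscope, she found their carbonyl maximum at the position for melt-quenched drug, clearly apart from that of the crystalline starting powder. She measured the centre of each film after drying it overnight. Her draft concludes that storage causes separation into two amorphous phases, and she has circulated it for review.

The measurement argues against the starting crystal form, but leaves other forms open. Infrared bands, like Raman bands, reflect a molecule's local surroundings, which can be similar in a glass and an unreferenced polymorph. The circular outlines add little, because crystals can inherit the shape of the domain in which they grew.

The essential revision is a separate test of order across the films and throughout storage. She should examine centres, edges and opaque patches from the first day onward, directly out of the humidity chamber. Overnight drying could change the form she wants to identify.

Second harmonic microscopy suits this drug because its crystals must be noncentrosymmetric. She should verify that any emission is a sharp peak at half the excitation wavelength, which excludes fluorescence, and overlay it on a chemical map to establish that it comes from drug. Dark domains need another look at different polarizations. Polarized microscopy or diffraction can substitute if that instrument is unavailable, and would be needed for centrosymmetric crystals.

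She should also extend the spectral comparison beyond the carbonyl. After accounting for polymer and water, amorphous domains should reproduce the quenched drug's broad bands everywhere, including the C–H stretches. Extra shoulders or displaced maxima would suggest another form. Averaging about five differently oriented reference crystals will keep orientation effects on intensity from confusing the comparison.

Suspect films should go to powder X-ray diffraction with their moisture preserved. Independently cast films should be tested too, as they may develop different forms or mixtures.

Her conclusion may prove correct. Evidence for this kind of misassignment is narrow and does not establish its likelihood in polymer films. She can retain the claim if the full spectra agree and she detects no order. Meanwhile, the draft should describe drug-rich domains of undetermined form.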